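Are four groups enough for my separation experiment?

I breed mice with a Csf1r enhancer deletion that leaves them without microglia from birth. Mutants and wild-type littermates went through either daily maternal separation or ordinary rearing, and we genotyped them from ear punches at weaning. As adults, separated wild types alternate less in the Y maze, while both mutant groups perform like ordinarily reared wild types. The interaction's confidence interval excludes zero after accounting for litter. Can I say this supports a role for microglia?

Yes, your four groups support that reading.

The time to ask for more controls is when depletion involves injecting liposomes into newborns. Microglia take up even empty liposomes, and the needle and anesthetic are further insults. An apparent separation deficit in the vehicle group could then depend on the delivery, and it takes saline and untreated pups from both rearing conditions to find out.

Your mice lack microglia by inheritance. Nothing was administered to the wild types, so their deficit already tells you what separation does without a vehicle or an injection.

Go ahead and report separated minus ordinarily reared alternation for each genotype, followed by the difference between those two effects and its interval. Keep litter in the model and show the estimates by sex. Also show the comparison between ordinarily reared mutants and wild types, since it helps exclude a floor effect.

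Do mention that the deletion is lifelong and affects some other macrophage populations. It cannot tell you whether microglia matter during the separation period or later.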